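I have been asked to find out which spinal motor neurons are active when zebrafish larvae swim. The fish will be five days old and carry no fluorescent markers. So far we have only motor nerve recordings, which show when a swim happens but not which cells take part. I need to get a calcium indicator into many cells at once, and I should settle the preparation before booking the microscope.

My instinct is to strip away muscle, but that could cut the motor axons thought to take up dye and expose interneurons to it. I'll anesthetize, peel only the midbody skin on both sides, and bathe the intact muscle in 40 µM Calcium Green-1 AM for a full hour in darkness, then wash. Stopping early may leave somata dim. Most local motor neurons should load, with few sensory or other cells. That expectation rests on limited evidence from a substitute dye, Rhod-2 AM, so I'll check by loading that dye in borrowed larvae with GFP-labeled motor neurons.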